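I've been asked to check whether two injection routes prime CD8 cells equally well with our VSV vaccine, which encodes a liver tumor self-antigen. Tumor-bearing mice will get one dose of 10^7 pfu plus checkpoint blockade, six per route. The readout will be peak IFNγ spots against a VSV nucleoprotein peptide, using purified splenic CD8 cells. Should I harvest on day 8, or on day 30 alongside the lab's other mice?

Day 8 means scoring once, on the schedule of a vigorous response. That goes wrong when the thing being scored is slower than the thing that set the schedule, since an unfinished response looks like a missing one. This kind of vaccine can do exactly that: CD8 cells against the encoded self-antigen may be barely detectable at day 10 and clearly present at day 30.

But which cells will my wells count? The peptide comes from the virus itself. I'm measuring the very response for which the day 7–10 peak holds, so there is no mismatch of timetables. By day 30 it will have contracted, and I'd miss the peak I was asked to compare.

I'll harvest both groups on day 8, subtract unstimulated spots, and compare net counts per million CD8 cells.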